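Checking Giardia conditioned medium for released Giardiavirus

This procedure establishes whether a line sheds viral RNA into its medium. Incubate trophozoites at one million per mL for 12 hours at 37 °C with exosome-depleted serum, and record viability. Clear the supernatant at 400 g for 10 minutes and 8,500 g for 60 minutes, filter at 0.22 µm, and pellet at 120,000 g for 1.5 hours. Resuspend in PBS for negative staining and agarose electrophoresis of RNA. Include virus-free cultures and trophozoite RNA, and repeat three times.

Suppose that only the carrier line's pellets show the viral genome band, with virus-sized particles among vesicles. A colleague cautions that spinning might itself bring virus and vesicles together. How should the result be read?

I recognise this spin sequence as one developed for vesicles from mammalian culture medium. It relies on cells staying intact and being removed early, and on the material of interest passing the filter and then pelleting. Giardia trophozoites are large enough to be removed by the clearing spins and filter. Giardiavirus is a dense, non-enveloped particle of roughly 40 nm, so it should pass through and pellet at 120,000 g, with its double-stranded RNA protected.

Calling such a pellet purely vesicular would also assume that nothing else sediments there, and free virions do. My colleague is therefore right that virus and vesicles could end up together without any prior association. But I am asking whether viral RNA reached the medium. Pelleting can only concentrate what was already in the cell-free filtrate, so even if every apparent association arose in the tube, my answer would be the same.

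I also wonder about dying cells, since a heavily infected minority could release detectable virus. Substantial death in the carrier cultures would weaken a claim of release from living cells. Twelve hours is a short incubation, though, and the first spin is gentle, so with high recorded viability I wouldn't expect lysis to dominate.

I read the result as showing that the carrier line sheds Giardiavirus RNA into its medium, probably at least partly in virions, supported by the matching trophozoite band and negative virus-free cultures. Whether any travels inside vesicles is a separate question, requiring something like density-gradient separation, and this conclusion doesn't depend on it.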